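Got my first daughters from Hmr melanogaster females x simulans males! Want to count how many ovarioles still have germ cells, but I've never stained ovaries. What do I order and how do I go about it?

Congratulations! Order a rabbit polyclonal anti-Vasa that recognizes both species. Avoid the usual DSHB rat monoclonal: it sees only melanogaster Vasa, which can be undetectable in these hybrids until after stage 3, so occupied germaria can look empty. Also get mouse anti-Hts (DSHB 1B1), cross-adsorbed fluorescent secondaries (anti-rabbit and anti-mouse IgG), formaldehyde, Triton X-100, goat serum, DAPI, mountant and fine forceps.

Yeast young females for two days, alongside both parental species to confirm that your anti-Vasa stains germaria in each. Dissect in PBS, tease the ovarioles apart, and fix for 20 minutes in 4% formaldehyde. Wash three times for 15 minutes in PBS with 0.3% Triton, then block for an hour in 5% serum. Incubate overnight at 4°C in primaries (start at 1:500 for Vasa, 1:20 for Hts), wash, add secondaries (1:500) and DAPI for two hours, wash and mount.

Set exposure on hybrid germaria, which may be dim. Score positive ovarioles over total per female, keeping ages matched, and expect many to be truly empty. Hybrid ovaries can be tiny, so watch them when pipetting. Before calling a Vasa-negative ovariole empty, check for Hts-stained fusomes and nurse cell nuclei.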